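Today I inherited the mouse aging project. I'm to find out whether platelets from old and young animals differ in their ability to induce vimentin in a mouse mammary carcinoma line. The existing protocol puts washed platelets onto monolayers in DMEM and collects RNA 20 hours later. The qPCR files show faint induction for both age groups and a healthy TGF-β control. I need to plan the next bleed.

First I'll titrate EGTA, pipetting it in moments before the platelets. DMEM's calcium probably lets both preparations activate too soon, so simply adding mice could leave a real difference hidden. I'll cover 0–3.5 mM, concentrating on 2 mM, which approximately balances the calcium. Overshooting 3 mM could wipe out the response. There's little evidence to say this transfers to my cells, so I'll require better induction than without EGTA, with buffer wells, TGF-β wells and adhesion unaffected. Then I'll compare both ages at the single best dose.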